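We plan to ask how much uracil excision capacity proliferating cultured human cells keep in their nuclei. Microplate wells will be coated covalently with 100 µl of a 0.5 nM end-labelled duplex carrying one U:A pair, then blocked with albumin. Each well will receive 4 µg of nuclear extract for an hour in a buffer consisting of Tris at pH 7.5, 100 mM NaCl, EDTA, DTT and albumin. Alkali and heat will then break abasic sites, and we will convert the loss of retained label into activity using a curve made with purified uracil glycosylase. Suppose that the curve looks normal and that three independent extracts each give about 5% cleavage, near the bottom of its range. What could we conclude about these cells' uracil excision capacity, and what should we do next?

The tempting reading is that these nuclei have little excision capacity. Yet each well receives only 100 µl × 0.5 nM = 50 fmol of duplex, so 5% cleavage represents at most 50 × 0.05 = 2.5 fmol in an hour. That is surprisingly little for 4 µg of extract from proliferating cells, which normally express the efficient nuclear glycosylase UNG2.

Several explanations can be set aside. EDTA does not abolish excision, because uracil glycosylases need no metal. It stops AP endonuclease, but alkali and heat replace that step, and repair cannot be completed without magnesium and nucleotides. U:A is a normal UNG2 substrate, and the normal curve shows that the tethered duplex and cleavage chemistry work. Nuclease contamination would increase label loss rather than suppress it.

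The curve does not, however, show that enzyme behaves the same way in extract. Nuclear extract is rich in DNA-binding proteins, including end-binding Ku, and the buffer contains no competitor DNA. These proteins could cover the small amount of duplex and shield its uracil. Albumin blocks the plastic but does not divert them from DNA. Alternatively, UNG2 could have leaked out or lost activity during nuclear isolation. Three extracts prepared alike would share either problem, so their agreement excludes neither.

Adding known enzyme to extract would distinguish interference from a real shortage in the preparation. Poor recovery would indicate interference, and rescue by uracil-free DNA would point to shielding. Competitor needs titrating, since an excess can also slow the glycosylase.

The result therefore establishes only low apparent activity under these conditions. The next step is to assay extract alone, a mid-curve dose of purified enzyme alone, and both together, across a titration of unlabelled, uracil-free duplex that includes zero. Activity should then be read where the added enzyme is fully recovered, against standards containing the same competitor. Cleavage is expected to rise, although confidence in shielding as the cause is only moderate. Two precautions are warranted: include a matched T:A duplex, since 5% could be background loss, and immunoblot the nuclear and discarded fractions for UNG2 before attributing a persistently low value to the cells.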